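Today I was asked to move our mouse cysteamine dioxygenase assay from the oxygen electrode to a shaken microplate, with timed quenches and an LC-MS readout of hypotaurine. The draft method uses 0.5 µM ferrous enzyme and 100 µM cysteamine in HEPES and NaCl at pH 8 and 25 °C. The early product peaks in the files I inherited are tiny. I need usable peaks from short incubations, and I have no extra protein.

Changing detectors won't speed up the chemistry, so I need glycerol in the wells. At my low substrate concentration, 55% should give around seven times the rate, apparently because more cysteamine chelates the iron productively. A token 5% would be nearly useless. I'll skip the usual BSA carrier, which inhibits, as do sucrose and PEG-200.

Each 100 µL reaction gets 68.8 µL of 80% glycerol, less any stock contribution, with gentle shaking for air. The evidence is slim, so I'll check 0 and 40% alongside. Glycerol affects ionization, so I'll dilute before injection and match my standards.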